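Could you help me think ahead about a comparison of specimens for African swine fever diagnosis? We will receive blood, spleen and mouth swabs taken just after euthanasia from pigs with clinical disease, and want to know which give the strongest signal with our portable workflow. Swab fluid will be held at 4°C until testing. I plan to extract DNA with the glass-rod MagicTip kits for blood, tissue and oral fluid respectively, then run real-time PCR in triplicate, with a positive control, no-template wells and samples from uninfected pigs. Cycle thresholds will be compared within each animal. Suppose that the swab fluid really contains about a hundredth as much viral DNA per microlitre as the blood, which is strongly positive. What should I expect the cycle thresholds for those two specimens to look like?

Expect the swab to cross threshold roughly seven cycles later than blood from the same pig. Each cycle approximately doubles the product, so a hundredfold difference is 6.6 cycles at perfect efficiency and about 7.2 at 90%, assuming comparable input and elution volumes. If blood gives a Ct of 18 to 20, for example, the swab should be around 25 to 27, still clearly positive with close triplicates.

The specimens go through different kits, so poorer recovery from oral fluid could widen the gap. A twofold loss would add one cycle, and even a tenfold loss only about 3.3, leaving that swab near 30 or below. To reverse the ranking, blood would have to extract or amplify over a hundred times worse than swab fluid, which is implausible with a kit intended for blood. Recovery may therefore shift the exact gap, but it should not change which specimen performs better in your workflow. The viral DNA keeps well during short storage at 4°C, and blood should consistently give the stronger signal.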